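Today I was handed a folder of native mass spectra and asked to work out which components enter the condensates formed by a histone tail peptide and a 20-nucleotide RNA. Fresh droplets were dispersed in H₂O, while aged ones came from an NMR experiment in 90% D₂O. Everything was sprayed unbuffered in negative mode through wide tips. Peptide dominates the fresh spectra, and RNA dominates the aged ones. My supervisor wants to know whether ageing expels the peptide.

Ordinarily I would compare peptide-to-RNA intensities, but here age changes together with solvent. D₂O alone can wipe out peptide anions, apparently by spreading them over sodium adducts, while RNA survives. In H₂O, peptide can instead mask RNA. I could get this whole reversal with no change in composition.

My priority is therefore one fresh mixture in both solvents. I will include 0, 10, 25, 50 and 90% D₂O, fix concentration and tip size, and replicate each, recording both polarities per tip without retuning. For each component's strongest peak, I will divide H₂O signal-to-noise by D₂O signal-to-noise. I will also count adducts at intervals of 22/z, or 21/z for sodium replacing deuterium. A mainly negative-mode collapse with rising adduction would implicate the solvent. I need that check because the supporting evidence covers so few systems.

Next I will retry the aged sample with 1 µm tips, ammonium acetate or about 100 V of source activation, remembering that activation can separate complexes. I expect partial recovery at best, so the ageing question needs quantitative NMR.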